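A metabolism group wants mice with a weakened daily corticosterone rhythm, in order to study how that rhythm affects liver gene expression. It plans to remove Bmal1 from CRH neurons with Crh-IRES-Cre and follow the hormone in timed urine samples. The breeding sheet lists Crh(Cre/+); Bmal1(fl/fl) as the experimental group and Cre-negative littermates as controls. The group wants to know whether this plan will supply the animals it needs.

The experimental mice carry only one Cre copy. Weakening the rhythm requires BMAL1 loss, which requires excising both floxed alleles in each neuron. One copy can fall short in paraventricular CRH neurons, leaving corticosterone normal and the liver question untested. It follows that Cre dosage should rise: intercross these mice, genotype both Crh alleles, and select the Crh(Cre/Cre) quarter. Doubling the insertion could have its own effects, so confirm that Crh(Cre/Cre); Bmal1(+/+) controls are normal. Outcomes vary across laboratories, so check both dosages by CRH and BMAL1 co-staining before collecting livers.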